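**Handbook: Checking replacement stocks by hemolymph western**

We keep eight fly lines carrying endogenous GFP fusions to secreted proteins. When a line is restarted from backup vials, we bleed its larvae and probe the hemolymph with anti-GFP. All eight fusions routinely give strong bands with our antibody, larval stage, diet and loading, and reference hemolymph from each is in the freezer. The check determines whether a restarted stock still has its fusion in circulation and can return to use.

1. **Run each replacement beside its own reference hemolymph at equal loading.** This comparison makes a blank interpretable. With untested candidates, tag disruption, cleavage or scarcity can hide half or more of truly circulating proteins, and a panel of known ones is needed to estimate the miss rate. These exact fusions are already readily detected under our conditions, so the usual positive control is enough.

2. **Keep the standard stage, diet and antibody.** Our knowledge that the fusions are detectable depends on those conditions.

3. **Include untagged and intracellular GFP larvae.** The former reveal background bands, and the latter reveal leakage during bleeding.

4. **Stain the membrane for total protein.** This catches poor loading or transfer before a stock takes the blame.

5. **Pass stocks that reproducibly match their reference.** A band of the right size, absent from untagged larvae and above leakage, supports circulation.

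6. **Repeat any blank with a fresh bleed.** If it stays blank while the reference appears, withhold the stock and check its genotype, because this fusion should be visible.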